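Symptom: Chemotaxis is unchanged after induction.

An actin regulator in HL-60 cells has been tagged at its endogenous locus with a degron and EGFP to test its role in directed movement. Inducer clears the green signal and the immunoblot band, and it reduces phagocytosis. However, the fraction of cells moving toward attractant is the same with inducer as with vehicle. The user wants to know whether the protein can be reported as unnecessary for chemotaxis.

Do not report that yet. EGFP may impair the protein enough that vehicle cells already behave like a knockdown in chemotaxis, even while phagocytosis still responds. Run the untagged parent alongside, with and without inducer, in three biological replicates, and calculate 1 − (tagged with vehicle/untreated parent). If this is near zero, keep the line. If it is large, rebuild with only a linker, minimal degron and HA. Select with a separate drug marker, genotype clones and confirm depletion by HA blot. Size is not a proven cause, so repeat the parental comparison.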